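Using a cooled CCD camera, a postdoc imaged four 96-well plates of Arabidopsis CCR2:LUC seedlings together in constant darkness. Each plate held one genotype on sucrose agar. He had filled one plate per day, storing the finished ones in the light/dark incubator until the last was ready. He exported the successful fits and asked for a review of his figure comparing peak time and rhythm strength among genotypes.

Simultaneous imaging leaves these plates unequal, because they spent zero to three cycles in wells. Each cycle can add damping and roughly an hour of delay, so loading order could masquerade as genotype. Repeat with genotypes mixed across plates, all loaded late on one day and imaged from that dusk. Exporting only successful fits also hides the weakest seedlings. Report the percentage unfitted, and enter each as 1 when averaging relative amplitude error. Evidence for the effect's size is limited, so gauge it with age-matched controls given each waiting time.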